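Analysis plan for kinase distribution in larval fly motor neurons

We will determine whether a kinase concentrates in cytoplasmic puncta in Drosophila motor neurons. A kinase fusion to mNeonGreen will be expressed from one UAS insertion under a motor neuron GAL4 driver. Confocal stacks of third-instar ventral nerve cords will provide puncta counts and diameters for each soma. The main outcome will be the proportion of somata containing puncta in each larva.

Counts from the fusion alone cannot show that the kinase causes the puncta. In C. elegans head neurons, unfused mNeonGreen forms foci in some cell bodies, even from a single copy, whereas monomeric EYFP stays diffuse. Whether this holds in flies is not established, so we will check both tags here and will not treat one insertion as a safeguard.

Each tag will be expressed alone, matched to the fusion for driver, expression level, neurons and stage. We will score many somata, because foci could be confined to a few. Similar foci with mNeonGreen alone will mark the fusion's puncta as suspect, though not disproved.

The main confirmation will be a kinase fusion to monomeric EYFP, with A206K verified, at similar expression. We will make it regardless of the mNeonGreen control's result. Persistent puncta will be classed as independent of mNeonGreen. Lost puncta will prompt staining of untagged kinase to separate artefacts from acidic compartments.

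We will attribute puncta to the kinase only if staining shows them, or if they persist with monomeric EYFP while that tag alone is diffuse.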